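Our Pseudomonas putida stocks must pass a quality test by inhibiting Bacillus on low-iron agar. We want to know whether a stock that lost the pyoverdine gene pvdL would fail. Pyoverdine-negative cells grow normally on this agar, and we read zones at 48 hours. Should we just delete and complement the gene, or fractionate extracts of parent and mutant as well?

Poor growth is the usual worry with such mutants, but your agar supports them normally.

More interesting is that you would remove a component known for one job. Components often serve several, so the familiar job can get credit for everything lost. A double mutation in the scaffold protein TKS5, for instance, exaggerates the role of lipid binding in its localisation by also breaking a protein association. Your deletion could likewise remove a second antimicrobial, making pyoverdine look more potent than it is.

That error, however, requires a claim about which compound acts, and you are asking only whether the gene is needed. A stock without a zone fails whether it has lost one compound or three. Take the first route, and compare parent, deletion and complemented strain in your usual test.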